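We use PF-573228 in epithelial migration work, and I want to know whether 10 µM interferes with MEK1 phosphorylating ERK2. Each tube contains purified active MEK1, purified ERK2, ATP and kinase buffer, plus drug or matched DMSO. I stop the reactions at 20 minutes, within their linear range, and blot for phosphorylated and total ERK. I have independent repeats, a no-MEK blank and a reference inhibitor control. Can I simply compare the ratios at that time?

Your tubes contain purified proteins, so the comparison you propose is appropriate. Early and late sampling becomes important in living cells, where serum inputs, phosphatases and feedback can reshape a drug response. In Caco-2 cultures, for example, FAK inhibition can raise phospho-ERK within an hour and leave it high a day later while migration slows. Your reactions have no cellular network to produce that behavior.

Go ahead with the 20-minute measurement. Confirm that the bands are unsaturated and that the reference inhibitor reduced the signal. Calculate phospho-ERK/total ERK for each tube, subtract the no-MEK value, and divide the drug result by the DMSO result. Report the mean across independent repeats with a confidence interval. A value clearly below one indicates inhibition of the reaction, while a narrow interval around one indicates little effect at this dose and ATP concentration.

Keep that conclusion to the biochemical assay. Cellular results differ among labs, with ERK also falling or staying level, so check early and late blots before making any claim about your cultures.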